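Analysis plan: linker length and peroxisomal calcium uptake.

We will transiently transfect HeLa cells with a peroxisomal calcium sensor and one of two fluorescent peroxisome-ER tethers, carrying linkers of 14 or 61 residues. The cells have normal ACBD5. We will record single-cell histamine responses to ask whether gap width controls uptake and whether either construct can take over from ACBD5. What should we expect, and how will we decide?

We expect that the constructs may differ in more than reach. A long tether can mark peroxisomes and gather them near the nucleus, while a short one often looks dimmer and more diffuse and leaves them dispersed. That evidence is only qualitative. Both can increase the calcium rise in normal cells, the long one inconsistently. After ACBD5 depletion, however, the long one can partly restore the rise while the short one gives no detectable rescue. Targeting, position or simple abundance may explain this. Responses in normal cells alone therefore answer neither question.

1. We will image each tether against a peroxisome marker 24 hours after co-transfection with the sensor, comparing targeting and position in cells of similar total tether brightness. If both match, a localization confound is unlikely.

2. If they differ, we will first try matching cells on peroxisomal tether signal and position. Constructs that barely overlap will be redesigned.

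3. We will test both tethers and a non-bridging control under control and ACBD5 siRNA, transfecting siRNA 72 hours and plasmids 24 hours before imaging. This doubles the conditions and lowers the calcium baseline, but it separates rescue from enhancement.

4. We will apply 100 µM histamine in calcium-free buffer for ER release, then 1 mM calcium for plasma membrane entry. The baseline and each rise will be reported separately. Rescue will be judged on the first rise, because depletion can spare the second.

5. We will repeat the assay with a cytosolic sensor, since tethers can lower the baseline in both compartments.

6. We will test the tether-by-depletion interaction across independent transfections. One significant and one non-significant result do not establish a difference.

We will claim replacement only to the extent that a tether restores the first rise in depleted cells. We will credit spacing only if electron microscopy shows different gaps while targeting, position and contact extent match. Otherwise, we will report a construct effect.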